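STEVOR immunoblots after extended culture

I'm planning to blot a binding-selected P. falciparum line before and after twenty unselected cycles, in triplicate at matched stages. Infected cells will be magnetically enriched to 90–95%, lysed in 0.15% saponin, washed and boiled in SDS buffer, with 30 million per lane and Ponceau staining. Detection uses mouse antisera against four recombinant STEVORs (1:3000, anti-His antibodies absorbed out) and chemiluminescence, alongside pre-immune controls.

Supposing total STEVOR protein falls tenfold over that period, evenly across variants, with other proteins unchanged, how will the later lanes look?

Following STEVOR from culture to blot, the question is whether any step treats the two time points differently. The magnet selects on haemozoin, so it should collect mature parasites regardless of their STEVOR content or binding ability. With matched stages and 90–95% purity, the numbers loaded should differ by only a few percent.

Saponin is the likeliest place to lose protein, since much STEVOR is exported to Maurer's clefts and the red cell membrane. However, saponin perforates these membranes without wholly dissolving them. Haemoglobin escapes, while much of the membrane-bound protein sediments with the parasites. Some ghosts may be discarded in the washes, and some STEVOR may aggregate on boiling or fail to transfer, but identical handling should lose similar fractions from both samples. Hiding your decline would take roughly tenfold better recovery from the later samples, and nothing here suggests that.

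At detection, the antisera might also recognise red cell proteins or the related, similarly sized RIFINs, which pre-immune serum would not reveal. Those signals would stay constant under your assumption. If they equalled the initial STEVOR signal at the same position, a tenfold fall would look like only about twofold. That would require substantial cross-reaction, though, and the families share limited sequence identity, the sera are well diluted, and anti-His antibodies have been removed. Faint persistent bands are more plausible than masking, and an uninfected ghost lane would identify any host contribution.

I would expect the later lanes to show the same STEVOR bands, at roughly 30–40 kDa, all markedly fainter, with unchanged Ponceau staining and essentially blank pre-immune controls. Within the linear exposure range they should have about a tenth of the original intensity, and initially weak bands may disappear. Take several exposures, because saturated early lanes would understate the fall.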